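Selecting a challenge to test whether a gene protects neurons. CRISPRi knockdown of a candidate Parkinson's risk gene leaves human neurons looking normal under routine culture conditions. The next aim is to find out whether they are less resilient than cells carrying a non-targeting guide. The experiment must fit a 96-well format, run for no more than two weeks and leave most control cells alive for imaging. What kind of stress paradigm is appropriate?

I would use chronic, mild oxidative stress, combining antioxidant withdrawal with low-dose rotenone. Complex I inhibition is relevant to Parkinson's, and a slow challenge separates vulnerable from resilient cells better than an acute lethal one.

Use the first week to find the dose. Move established control neurons into medium with antioxidant-free B-27 and test vehicle and roughly 1, 3, 10, 30 and 100 nM rotenone for 72 hours. In week two, compare knockdown and control at three doses around the one leaving 80% alive. Include complete medium and withdrawal alone, which may itself reveal a difference.

Use two targeting guides, four to six wells per condition and matched DMSO, and eventually repeat across three differentiations. Keep density equal, avoid edge wells and dilute rotenone freshly, because it degrades in light and sticks to plastic. Image the same fields before and after treatment, scoring survival and neurite fragmentation, which often appears first. Reduced resilience means a larger drop from each line's own vehicle baseline.

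If the gene is lysosomal or involved in trafficking, titrate chloroquine instead, starting around 5 to 20 µM for 48 hours. Alpha-synuclein fibrils suit an aggregation hypothesis, though two weeks is tight. If rotenone's dose response proves too steep, fall back on antioxidant withdrawal alone for 10 to 14 days.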